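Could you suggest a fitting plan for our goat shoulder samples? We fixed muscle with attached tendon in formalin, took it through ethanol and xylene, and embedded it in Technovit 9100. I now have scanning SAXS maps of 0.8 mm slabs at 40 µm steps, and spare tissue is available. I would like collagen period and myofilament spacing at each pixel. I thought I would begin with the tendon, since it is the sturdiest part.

Begin with the muscle, because your blocks may offer no collagen period to measure. Sturdiness does not predict which reflections survive. This resin can remove collagen's meridional series while leaving both muscle peaks, broadened and at about 1.4 times their usual q. Standard windows would miss them.

Measure an unprocessed spare and divide its muscle peak positions by 0.7, which should give about 0.25 and 0.43 nm⁻¹. Refine those guesses on summed equatorial sectors, since the factor rests on little evidence and goat tissue may differ. Then fit two Gaussians plus background per pixel with loose bounds. Confirm a position ratio near √3 and scattering perpendicular to the fibres. Report d = 2π/q as a processed spacing.

Next, sum meridional profiles over the tendon. Attempt collagen fits only if orders appear at 2πn/D, with D around 64–67 nm. A smooth profile does not mean the tendon is degraded. Scanning a spare withdrawn after xylene will help locate the loss, and a spare kept in formalin alone is your best source for the period.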